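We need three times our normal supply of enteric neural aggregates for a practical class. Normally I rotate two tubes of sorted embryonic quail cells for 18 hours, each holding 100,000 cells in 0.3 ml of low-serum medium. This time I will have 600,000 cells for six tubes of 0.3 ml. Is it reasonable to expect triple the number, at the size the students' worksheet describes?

Yes, it is. These aggregates tend to become smaller and disproportionately plentiful when extra cells crowd the same volume, beyond about half a million per millilitre. Your six tubes each remain at about 0.33 million cells/ml, so each simply repeats your normal culture. Count the cells after they recover, mix well and dispense 100,000 per tube, keeping your usual sort gates, speed and timing. Multiply your typical count per tube by six to estimate the supply, and leave the worksheet and microscope settings as they are.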